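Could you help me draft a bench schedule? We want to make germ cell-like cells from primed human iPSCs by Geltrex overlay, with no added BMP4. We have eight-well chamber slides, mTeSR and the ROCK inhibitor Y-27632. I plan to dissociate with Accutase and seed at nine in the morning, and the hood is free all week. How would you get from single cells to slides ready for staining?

The entry to think hardest about is the gap between plating the cells and giving them their differentiation stimulus. It is natural to fill such a gap with "overnight". But developing cells can be open to a fate only briefly, so choosing a resting period may also mean choosing what they become.

Your stimulus is the overlay, and for reasons nobody has resolved, it has to come early. If you left it until nine the next morning, you would grow epiblast-like or amniotic cysts without germ cell-like cells, and might blame your line. Given about 2 hours after seeding, it yields germ cell-like cells together with amnion-like cells. I would run it like this.

By 08:00, start coating the slides with 1% Geltrex at 37°C. At 09:00, seed 30,000 cells/cm² in mTeSR with 10 µM Y-27632. At 11:00, gently change to mTeSR containing 4% Geltrex, mixed cold, and 10 µM Y-27632. At 09:00 the next day, give fresh overlay without the inhibitor, and renew it daily, Geltrex included. On day 3, look for a few percent of cells co-staining for TFAP2C, SOX17 and NANOG.

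Write the two overlay recipes out separately, because the 11:00 one must contain Y-27632 to carry the cells through their first 24 hours.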